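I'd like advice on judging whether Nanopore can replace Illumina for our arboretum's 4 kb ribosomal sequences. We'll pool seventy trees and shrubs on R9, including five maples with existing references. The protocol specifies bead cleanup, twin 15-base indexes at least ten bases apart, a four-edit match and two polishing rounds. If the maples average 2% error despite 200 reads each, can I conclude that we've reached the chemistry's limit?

That inference assumes that everything being averaged describes the same object, yet membership is decided by a rough resemblance between error-ridden labels. Some labels will be damaged beyond what their spacing can correct, and some apparent labels will be chance matches nearby. Collecting more under the same rule brings in outsiders at the same rate, so the remaining error can pass for an instrument's floor.

Your maple bins could hold oak or viburnum reads. About 2% is what four-edit matching tends to give with these indexes, probably for that reason, whereas the same chemistry reaches about 0.2% at two edits. You might reject a method that is ten times better than it looks.

The exact gap isn't established across pipelines, so demultiplex your reads both ways, always demanding both indexes, and search the maple bins against your other taxa. Where a well-covered consensus changes, distrust the four-edit version. Strict matching may leave around 70 reads each, so sequence further to reach at least 100, excluding specimens under 30 from the assessment. Then plot error against depth using repeated random subsamples, and judge the chemistry by where the two-edit curve levels off.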